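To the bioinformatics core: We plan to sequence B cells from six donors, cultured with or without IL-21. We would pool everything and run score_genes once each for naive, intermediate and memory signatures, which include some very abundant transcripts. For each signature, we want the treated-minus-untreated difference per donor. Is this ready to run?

Your scores respond to something besides cell state, namely how well each list is matched to its background. Such side contributions can manufacture a winner. In vision experiments, one way of sorting briefly flashed items can beat another, probably just because it groups the hard-to-see items together.

With score_genes, binned controls match abundant markers poorly, so every list acquires its own offset. Labeling by highest score can then push related states into one category, even with non-overlapping lists, which is why that job calls for expression-matched controls.

That failure requires one list to compete against another, however, and you are comparing each with itself. Your offsets may well exist, but joint scoring gives treated and untreated cells the same control genes, and a shared offset cancels on subtraction. Go ahead with score_genes on the pooled cells, average by donor and condition, and report the six paired differences for each signature.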